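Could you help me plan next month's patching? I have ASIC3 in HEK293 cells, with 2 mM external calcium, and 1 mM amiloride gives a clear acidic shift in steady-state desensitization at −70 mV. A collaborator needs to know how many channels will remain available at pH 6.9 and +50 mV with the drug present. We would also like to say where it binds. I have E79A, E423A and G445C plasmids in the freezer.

Amiloride's gating effects on ASIC3 do not share one voltage dependence. The steady-state shift almost disappears at positive voltage, where block weakens, while slowed desensitization and enhanced activation remain. Carrying your present shift over could exaggerate it about fivefold and badly overstate availability at pH 6.9.

First, collect control and drug curves at both −70 and +50 mV. Start at pH 8, condition for 20 seconds, and test at pH 6, with amiloride present only during conditioning. Confirm with longer conditioning, since the drug slows equilibration. Voltage matters even though few channels open then, because amiloride appears to bind closed and desensitized channels too.

Second, design for a shift near 0.1 unit at +50 mV. Sample every 0.05–0.1 units around the control midpoint, and include pH 6.9 and more acidic points.

Third, use one pipette solution, keep calcium at 2 mM, and run controls concurrently. The shift varies between batches and grows considerably in low calcium.

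Fourth, fit normalized current to 1/[1 + 10^(n(pH50 − pH))], letting n vary because the drug makes the curve shallower. Compare control-minus-drug midpoints across voltages. The +50 mV drug fit, evaluated at pH 6.9, answers your collaborator.

Fifth, measure fractional block, the desensitization time constant and the pH 7 to pH 6 current ratio at each voltage. The ratio roughly cancels block. Voltage dependence suggests a site within the membrane field, and independence suggests one outside it.

Finally, characterize your mutants without drug before adding it. E79A and E423A abolish the shift, but move the baseline by half a unit or more, so they may disturb gating rather than binding. The pore mutant G445C, which needs coexpression with wild type, should preserve the baseline and lose most of the shift.

Agreement would support a pore contribution without proving the site or excluding others. Evidence at intermediate voltages is lacking, so add one if your cells allow.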